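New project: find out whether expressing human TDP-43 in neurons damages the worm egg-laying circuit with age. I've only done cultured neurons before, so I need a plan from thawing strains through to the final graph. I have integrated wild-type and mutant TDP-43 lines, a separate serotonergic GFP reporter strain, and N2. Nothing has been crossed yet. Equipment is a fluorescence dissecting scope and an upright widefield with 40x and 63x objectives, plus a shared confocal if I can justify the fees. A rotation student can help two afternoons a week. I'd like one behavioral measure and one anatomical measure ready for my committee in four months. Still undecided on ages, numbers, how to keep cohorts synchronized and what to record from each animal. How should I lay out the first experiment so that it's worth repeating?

I'd pair egg retention with the morphology of HSN, the serotonergic egg-laying neuron.

1. Spend six weeks thawing, backcrossing and crossing in the reporter. Confirm homozygosity and HSN labeling, then freeze stocks. Reporter-only siblings are your control.
2. Pilot for two weeks at 20°C on adult days 1, 3 and 5. Synchronize by picking L4s and transfer daily. Sterilize only the imaging groups with FUdR from L4, since internal hatching (bagging) may distort HSN.
3. Run three independent cohorts over six weeks, scoring 25 worms per genotype, age and assay. Start with double to cover losses, and have your student blind the plates.
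4. Record each unsterilized animal's retained eggs. Note embryo stages, since sperm depletion lowers counts, and log bagging and deaths.
5. Score HSN blebs or breaks at 63x on the widefield, confirming missing cells by DIC. Separately score extra turns or hooks in the axon between soma and vulva. These can track dysfunction in APOE4 worms, but for TDP-43, check in your pilot which score follows retention.
6. Graph both measures against age by genotype, showing cohort means.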